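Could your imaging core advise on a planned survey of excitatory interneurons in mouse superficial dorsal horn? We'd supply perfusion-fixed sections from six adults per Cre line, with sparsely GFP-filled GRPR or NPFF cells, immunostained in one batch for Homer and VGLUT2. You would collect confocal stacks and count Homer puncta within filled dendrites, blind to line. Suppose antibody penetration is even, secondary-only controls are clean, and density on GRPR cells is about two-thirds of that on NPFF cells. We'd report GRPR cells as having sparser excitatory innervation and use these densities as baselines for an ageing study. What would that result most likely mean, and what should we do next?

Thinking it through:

Even penetration, a single staining batch and blind counting make a processing artifact unlikely, while six animals per line give reasonable protection against one unusual mouse. Sparse filling limits confusion between dendrites. Clean secondary controls exclude one source of false puncta, but say nothing about synapses that go undetected.

That omission matters because the measured density equals true synapse density multiplied by the fraction containing enough Homer to be counted. If detection were 90% on NPFF cells and 60% on GRPR cells, identical innervation would produce exactly the proposed ratio. Postsynaptic densities are only a few hundred nanometres across, near the confocal resolution limit, so smaller size or lower Homer content mainly makes them dimmer. A twofold brightness shift could plausibly move that many below threshold. Scaffold composition varies among excitatory synapses and neuron types, and this comparison is precisely between neuron types. More animals would only make such a bias more reproducible.

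A real difference, for example in spine density, remains possible. VGLUT2 can help separate the explanations, since missed synapses should leave an excess of boutons contacting GRPR dendrites without Homer. It cannot settle the matter alone, because appositions are not always synapses and some excitatory inputs contain little VGLUT2.

The result would thus establish fewer detectable Homer puncta, with a substantial risk that synapses poor in Homer explain part or all of the gap. Before reporting sparser innervation, stain a subset from both lines for Homer together with an independent postsynaptic marker, such as AMPA receptor subunits after antigen retrieval, and compare the fraction of synapses lacking Homer. If that fraction is similar and the deficit persists, the interpretation stands. Otherwise, base the ageing study on the independent marker, so that changing scaffold content is not mistaken for synapse loss.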